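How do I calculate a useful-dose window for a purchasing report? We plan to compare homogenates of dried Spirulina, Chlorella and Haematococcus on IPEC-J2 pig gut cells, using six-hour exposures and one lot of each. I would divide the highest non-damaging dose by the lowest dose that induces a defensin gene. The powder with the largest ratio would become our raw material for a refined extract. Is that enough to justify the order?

First measure each damage limit with and without washing the powder before homogenisation. In IPEC-J2 cells over this timescale, washing increases the tolerated dose of Spirulina and Chlorella roughly tenfold to a thousandfold, while Haematococcus moves little if at all. Your numerators, and hence your winner, can depend on preparation.

Make each powder up to 10% w/v in isotonic medium. Set half aside, wash the rest twice with low-speed spins and bring it back to volume. Homogenise both identically. Plate the extracts, saved washes and a medium control together for six hours, stepping tenfold from 1% to 0.0001% starting powder, then narrowing in on where rounding or detachment begins. Treat any improvement that disappears at equal protein, after subtracting the medium blank, as lost material.

Measure defensin induction separately for each preparation, because washing might remove the inducer. Never divide a washed limit by an unwashed active dose.

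Report both limits and both ratios by lot, since the differences need not belong to the species. Order the lot with the widest window and specify the preparation that achieved it.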